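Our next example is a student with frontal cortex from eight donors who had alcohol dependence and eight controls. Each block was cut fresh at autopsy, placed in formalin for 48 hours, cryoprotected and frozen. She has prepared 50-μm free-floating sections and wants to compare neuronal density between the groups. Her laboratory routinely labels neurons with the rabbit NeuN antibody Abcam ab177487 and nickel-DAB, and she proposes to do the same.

Should she go ahead? Recall when this antibody gives trouble. It works after a year in formalin, but after five years or more it can leave cortex almost blank. For such material you would pilot the mouse antibody ab104224 at 1:5,000, which can still reveal neurons after two decades. Both are monoclonal, so clonality tells you nothing here. You would also match groups for fixation time, because NeuN, Iba1 and Nissl staining weaken over the years while GFAP can strengthen. Laboratories disagree about these effects, so you would check them in your own tissue.

Now look at her blocks. Every one left the formalin after 48 hours, and time in the freezer does not count as fixation. Her fixation was both short and equal between groups. She should keep her usual antibody, and she needs no adjustment for duration.

At the bench, she heats the sections in tubes of 10 mM citrate with 0.05% Tween 20, pH 6.0, in boiling water for 20 minutes, then cools them on ice. She quenches peroxidase, permeabilizes for an hour in 50% ethanol, and blocks for two hours in 10% goat serum with 1% albumin.

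Next she applies ab177487 overnight at her laboratory's established dilution, leaving it off one section as a background control. She follows with an hour in biotinylated anti-rabbit IgG at 1:200 and an hour in avidin-biotin complex. She develops in glucose oxidase-nickel-DAB for roughly ten minutes, giving all sections the same time and running both groups together.

Under the microscope, she confirms that nuclei and some cytoplasm are stained throughout the gray matter. Then she images with fixed settings, counts blind to diagnosis, averages the fields within each donor, and compares the groups just as she intended.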